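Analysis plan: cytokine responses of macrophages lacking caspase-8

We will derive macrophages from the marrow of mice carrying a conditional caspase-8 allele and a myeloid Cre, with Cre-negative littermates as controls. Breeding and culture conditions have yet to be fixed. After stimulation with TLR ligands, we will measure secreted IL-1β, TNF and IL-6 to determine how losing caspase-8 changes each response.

The primary comparison will use flox/flox marrow grown in 100 ng/mL M-CSF, which can yield deficient macrophages without necroptosis rescue. RIPK1 or RIPK3 blockade will be confined to parallel arms because it can hide part of the phenotype. Flox/null marrow in L929 medium has failed, possibly by selecting cells that escape deletion, although our alternative is not a proven improvement. Since results differ between labs, a pilot will measure day-7 viable yield, caspase-8 protein, residual floxed allele and LDH release. If yield and deletion are good and death is modest, we will proceed without rescue.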